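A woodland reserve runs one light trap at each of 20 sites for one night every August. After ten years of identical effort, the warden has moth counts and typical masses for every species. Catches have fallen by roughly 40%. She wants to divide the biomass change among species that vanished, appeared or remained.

**1. What would hastily subtracting a baseline of reshuffled years get wrong?**
It would understate the decline, because shuffles that preserve yearly totals reproduce the 40% fall.

**2. Where should her baseline come from?**
She should randomly halve each night's moths and partition biomass between the halves, in both directions. These differ only by chance, giving the zero-year point.

**3. How does she then detect change?**
She partitions between years using the same halves, keeping sample sizes comparable, and tests whether each component moves away from its zero-year value as the gap lengthens.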